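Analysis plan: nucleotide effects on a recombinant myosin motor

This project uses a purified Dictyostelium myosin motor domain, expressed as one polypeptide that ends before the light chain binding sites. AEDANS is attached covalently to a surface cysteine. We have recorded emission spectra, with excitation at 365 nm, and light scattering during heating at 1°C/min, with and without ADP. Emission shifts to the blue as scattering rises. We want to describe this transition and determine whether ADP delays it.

Fit every run in the same way to obtain comparable midpoints. We will calculate the intensity ratio I450/I535, normalize it between the baselines before and after the step, and fit P(T) = 1 − 1/[1 + exp((T − T0.5)/d)]. Here T0.5 is the midpoint and d is the width.

A blue step needs further assignment when the dye sits on one subunit of a noncovalent complex. That subunit may leave on heating and emit further to the blue once free. Our construct is a single polypeptide without light chains, so there is no labelled subunit to release and no free subunit to measure.

We will therefore adopt the ordinary interpretation, that the dye enters less polar surroundings as the protein denatures and aggregates. Scattering will be plotted alongside the fitted curves. We will report the midpoint difference with and without ADP, with its uncertainty across replicates, and take a higher midpoint as evidence of stabilization. Because denaturation is irreversible, all midpoints will be described as apparent values at 1°C/min.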